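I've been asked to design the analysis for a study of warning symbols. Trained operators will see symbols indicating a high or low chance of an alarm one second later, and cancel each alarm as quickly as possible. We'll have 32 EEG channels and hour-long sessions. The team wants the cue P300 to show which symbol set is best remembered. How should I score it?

I notice that remembering may not suffice to generate this signal. If an indicator relies on a second activity, its zeros mix true absences with cases where only that activity failed. I think of enzymes that activate their substrate but go undetected, probably because the assay needs the reaction to reverse as well.

My second activity would be bracing for the alarm. A memorable symbol that conveys little urgency could score badly, and we'd discard it as forgettable.

So I must allow that the P300 gain follows momentary cue use, even in operators who know every symbol. Published results point both ways, which means checking ours. For each set, I'll pair high- and low-chance trials within operators, with response times no more than 5, 10 or 15 ms apart. I'll also subtract the slowest third of high-chance trials from the fastest. If pairing leaves nothing and the speed subtraction looks like the raw effect, I'll score memory with a forced-choice quiz and report the P300 as preparation.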